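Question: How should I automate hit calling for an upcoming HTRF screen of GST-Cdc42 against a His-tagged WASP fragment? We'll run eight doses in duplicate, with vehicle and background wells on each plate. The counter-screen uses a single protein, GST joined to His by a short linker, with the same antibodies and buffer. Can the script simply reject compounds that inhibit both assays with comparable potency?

Best answer: Automatic rejection on a doubly tagged protein makes me ask what else that protein contains. If it includes the target, true ligands may lower its signal, perhaps by changing how the molecules associate, and a script would silently delete them.

For that to happen, the control must carry one of the partners or a close relative. Yours has only tags and a linker, so it offers no Cdc42 or WASP site. Comparable inhibition there points to the tags or the detection system, and your rule is sound.

For each well, calculate R = 10,000 × emission at 665 nm / emission at 620 nm. Percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Fit both curves, reject compounds with comparable potency in the two, and pass the other hits on.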